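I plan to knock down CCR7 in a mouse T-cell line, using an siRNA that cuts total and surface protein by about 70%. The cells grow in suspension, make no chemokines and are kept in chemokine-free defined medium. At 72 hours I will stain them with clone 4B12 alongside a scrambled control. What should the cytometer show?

Best answer: Reading receptor loss from one antibody's dimming raises a familiar question, because a partner sitting on the target can produce the same picture. In inflamed nodes, CCL19 can obscure CCR7 from this very clone and exaggerate its loss. Labs disagree about that effect, so it is worth checking by acid stripping when you work with such tissue.

It takes a ligand to occupy a receptor, however, and neither your cells nor your medium supply one. Fluorescence should therefore follow surface protein, falling to roughly 30% of the control after background subtraction.

Stain directly, with equal cell numbers and the same titrated antibody concentration in each tube. Gate live singlets, subtract the fluorescence-minus-one median, and report the knockdown signal as a fraction of the scrambled control's.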